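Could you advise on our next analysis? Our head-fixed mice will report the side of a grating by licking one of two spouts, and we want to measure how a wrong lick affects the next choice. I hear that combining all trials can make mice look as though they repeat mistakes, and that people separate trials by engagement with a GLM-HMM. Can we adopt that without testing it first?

Test it as you use it. This hidden Markov choice model is workable, though not shown to beat simpler corrections, and the change from pooled repetition to engaged switching is known for wheel turning with random stimuli. Fit it with stimulus and bias inputs, identify engagement by a steep psychometric curve, and report each state's error weights alongside the pooled weights. Because splitting could itself create switching, run the entire analysis on simulated mice that change state but ignore history. Claim switching in your licking task only if it exceeds theirs.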